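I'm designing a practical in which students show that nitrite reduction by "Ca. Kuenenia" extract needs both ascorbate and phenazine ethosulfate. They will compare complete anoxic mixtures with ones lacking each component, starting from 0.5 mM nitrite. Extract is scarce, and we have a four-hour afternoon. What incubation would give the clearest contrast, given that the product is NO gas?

With little catalyst and a volatile product, it is natural to pile on every aid to gas removal. However, one aid's success doesn't vouch for another, since each may have effects of its own.

Here extra headspace increases activity, while shaking, on the limited evidence available, decreases it. Why remains unknown. Agitation could thus pull your complete reactions toward the omission controls and blur the contrast.

Have the students seal 0.3 mL, at 20–40 µg protein per mL, in 20 mL vials, and write "do not shake during incubation" on the handout. Start early, because at the lower loading it takes about three hours to consume 30% of the nitrite. Between hourly samples, the vials should sit undisturbed in the dark at 30 °C.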